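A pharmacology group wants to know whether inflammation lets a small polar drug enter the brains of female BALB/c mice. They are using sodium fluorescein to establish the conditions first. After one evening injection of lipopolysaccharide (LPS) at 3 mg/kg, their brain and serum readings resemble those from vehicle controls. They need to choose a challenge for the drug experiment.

Pilot a smaller, repeated challenge: inject 2 mg/kg LPS intraperitoneally an hour into darkness on two consecutive days, and give fluorescein 24 hours after the last injection.

The reason follows from how the signal forms. Once perfusion clears the vessels, tracer per gram of brain, B, is roughly proportional to permeability multiplied by blood exposure. With circulation time fixed, tracer per microliter of serum, S, stands in for exposure. Uptake, U = B/S in µL/g, therefore tracks permeability.

Increasing U requires a leakier barrier in a mouse that survives until sampling. A larger single dose increases systemic illness too, and in C57BL/6 males, deaths can begin around 5 mg/kg, where leak is only emerging. That leaves duration as another variable to change. Repeated lower doses can give consistent leak with very few deaths, although why is untested.

Support comes from small groups of young C57BL/6 males, and other laboratories' findings are mixed. Confirm survival and increased U over time-matched vehicle in a few BALB/c females, with humane endpoints, before measuring the drug itself.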